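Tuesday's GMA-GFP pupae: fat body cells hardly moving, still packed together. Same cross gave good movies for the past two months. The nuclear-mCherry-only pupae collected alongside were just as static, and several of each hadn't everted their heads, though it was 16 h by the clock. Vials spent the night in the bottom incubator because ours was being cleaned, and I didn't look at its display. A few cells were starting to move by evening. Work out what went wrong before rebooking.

My best bet is that the pupae were developmentally too young because the bottom incubator was cooler than ours. Head eversion normally happens about 12 h after puparium formation at 25°C, so pupae that hadn't everted at 16 h were at least four hours behind. Development takes roughly twice as long at 18°C, which would make them equivalent to only 8 to 9 h. Since some had everted, something nearer 20 to 22°C fits better. Packed fat body cells that start moving by evening fit a delay too.

The mCherry-only pupae were equally static, so GMA-GFP isn't the cause, and two months of good movies argue against the cross. Imaging damage wouldn't explain heads that hadn't everted beforehand.

Before rebooking, I'll check these:

- Read the bottom incubator's display, ask whether it was changed or runs a night programme, and leave a logger or min/max thermometer on the same shelf overnight. A low reading would largely settle it.
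- If it holds 25°C, check my collection times and whether the vials sat on the bench. A timing slip is the next most likely explanation.
- Look at Tuesday's pupae, if I still have them. Normal further development supports a simple delay, whereas arrest or death would suggest overheating or drying.

For the next run, I'll pick white prepupae within a 30 minute window, note the time, and keep them humid in our incubator once I've confirmed it is back at 25°C after cleaning. At 16 h I'll check for head eversion under the dissecting scope before mounting, and take a five minute test movie before committing to a long one. A second batch collected two hours earlier will cover any small lag. If correctly staged pupae are still static, I'll look at mounting and the stage temperature.

Tuesday's movies get marked as mis-staged, with temperature unknown, and left out of the analysis. There's no need to remake the cross, so I can rebook once the temperature is confirmed.

Separately, GMA-GFP driven by Lsp2-Gal4 can alter these cells' speed, probably downwards, even when the actin looks normal. The bias may depend on expression level, so before reporting speeds I'll track nuclear mCherry with and without GMA-GFP, using the same driver. If they differ, I'll try LifeAct-GFP, which seems to affect speed little in these cells, and check it the same way.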